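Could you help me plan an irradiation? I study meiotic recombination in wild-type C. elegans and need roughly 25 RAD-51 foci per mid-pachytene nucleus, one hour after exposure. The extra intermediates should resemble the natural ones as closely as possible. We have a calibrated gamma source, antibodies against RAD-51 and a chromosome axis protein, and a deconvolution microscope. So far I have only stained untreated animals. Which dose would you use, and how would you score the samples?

Base the dose on focus counts, which puts you near 30 Gy. The starting formula is dose in Gy ≈ (target foci − 5) / 0.7, for use between about 10 and 30 Gy. The familiar yield of 2 to 2.3 breaks per nucleus per Gy would suggest 11 or 12 Gy, but it overstates induced foci about threefold, and you would reach only half your target.

Then proceed as follows.

1. Check the estimate with 0, 10, 20, 30 and 45 Gy. The formula rests on a single laboratory's conditions, and findings from others are mixed.

2. Expose the animals 22 to 24 hours after L4 and fix them one hour later. Collect at least six gonads per dose across two biological replicates.

3. Score only mid-pachytene, since premeiotic and late pachytene nuclei give lower counts. Omit the intensely stained apoptotic nuclei near the transition to late pachytene.

4. Acquire three-dimensional stacks at 0.2 micrometer spacing and deconvolve them. When foci run together, divide the track length by the mean diameter of one focus.

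5. Interpolate the dose that gives 25 foci, then confirm it with an independent batch.

6. Trace the axes and split each into thirds. About 80% of foci should fall in the outer two, against 67% for an even spread. Expect this bias to persist through 30 Gy and be essentially gone at 60 Gy. Since you want natural-looking intermediates, stay at or below 30 Gy if you can.

Counts far below the predicted break number do not by themselves mean that your antibody failed. Fewer breaks may form than assumed, or some may be repaired quickly or without RAD-51. Because this is unsettled, describe your results as foci. Repeat the calibration if you change the recovery time or imaging method, or move to tagged strains or repair or chromatin mutants.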